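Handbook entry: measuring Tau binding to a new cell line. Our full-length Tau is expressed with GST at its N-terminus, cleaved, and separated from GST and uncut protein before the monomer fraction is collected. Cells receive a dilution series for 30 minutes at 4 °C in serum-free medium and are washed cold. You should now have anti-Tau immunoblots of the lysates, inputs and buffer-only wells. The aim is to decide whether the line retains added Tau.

The usual approach reads retained protein as binding, which can mislead when a bulky N-terminal tag blocks Tau's attachment despite intact repeats. Such fusions call for comparing both orientations, with the C-terminal one as the default. Here the GST has been removed, so proceed normally.

1. Check the inputs, because degraded protein distorts the dose.
2. Normalize to a loading control, because cell recovery varies.
3. Subtract the buffer-only signal, because cells may make their own Tau.
4. Plot signal against dose, because a rising curve indicates binding. No orientation comparison is needed.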